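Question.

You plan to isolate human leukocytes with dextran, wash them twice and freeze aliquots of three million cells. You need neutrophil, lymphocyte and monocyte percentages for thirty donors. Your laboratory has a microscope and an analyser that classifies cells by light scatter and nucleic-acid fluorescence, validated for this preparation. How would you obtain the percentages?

Model answer. Cells are being classified after handling, which can make a count misleading if the disturbed cells lose the signal that identifies them. In leukocyte isolation, neutrophils release myeloperoxidase, and an analyser that sorts by this enzyme mistakes some for monocytes.

That error needs both the loss of enzyme and a measurement that depends on it. These neutrophils will still release some, but this instrument does not read peroxidase. A different principle would not alone guarantee accuracy, but the instrument has also been validated on the same kind of suspension.

I would therefore use the automated differential. I would mix each suspension, run it with the usual quality controls, and record the total and percentages. Three million divided by the concentration gives the aliquot volume, and no additional microscope count is needed.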